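Can a precise measurement miss most of what it is meant to count? Bacterial films are often measured by staining them and dissolving the dye in ethanol. Treated films can hold back more dye than controls, so replicate readings agree closely while a real increase remains stuck to the vessel.

Migration assays can fail too. Cells crawl through a porous membrane and are counted on its underside, but some drop into the well. A drug that loosens attachment can then seem to block movement. Each method reads one fraction, whose share of the whole varies between groups.

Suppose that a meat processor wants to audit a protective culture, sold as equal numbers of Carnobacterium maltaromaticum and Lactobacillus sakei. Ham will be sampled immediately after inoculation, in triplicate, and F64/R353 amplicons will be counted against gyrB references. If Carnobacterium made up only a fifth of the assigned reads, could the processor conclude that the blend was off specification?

The assigned reads correspond to the dissolved dye or the attached cells, and the unassigned reads to what nobody collected. Should Carnobacterium fall disproportionately among the latter, an honest supplier would be blamed.

With these primers it does. They also amplify the paralogue parE, which accounts for 70–95% of Carnobacteriaceae reads and about 30% of L. sakei reads. Imagine 10,000 reads from each species, with Carnobacterium at 80% parE. The gyrB counts would be 2,000 and 7,000, so an even blend would read as 22% Carnobacterium.

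The processor should reassign the reads against both genes, sum them for each species, and divide by the combined total. Halving is unwarranted, because summing does not inflate parE-rich species. Even summed counts are semiquantitative, so any complaint should wait for comparison with a known equal mixture and for species-specific qPCR.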